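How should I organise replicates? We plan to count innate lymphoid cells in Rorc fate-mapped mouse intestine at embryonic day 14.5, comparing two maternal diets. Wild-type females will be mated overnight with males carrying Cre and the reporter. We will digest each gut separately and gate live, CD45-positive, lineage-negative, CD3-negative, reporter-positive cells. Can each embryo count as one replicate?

Before counting replicates, I would ask whether anything else wears your label, since repetition cannot remove a second population from a gate. In adults, reporter-positive αβ T cells with little surface CD3 can fill roughly 40–80% of this one, making CD5 exclusion necessary.

That requires labelled T cells in the tissue. At day 14.5, the embryo has yet to produce mature αβ T cells, and any from the mother lack the reporter.

Keep your gate as it is. Because diet is assigned to mothers, treat each litter as one replicate. Average the embryos that inherit both Cre and the reporter, use the variation between litters to choose your sample size, and harvest both diets on the same days.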